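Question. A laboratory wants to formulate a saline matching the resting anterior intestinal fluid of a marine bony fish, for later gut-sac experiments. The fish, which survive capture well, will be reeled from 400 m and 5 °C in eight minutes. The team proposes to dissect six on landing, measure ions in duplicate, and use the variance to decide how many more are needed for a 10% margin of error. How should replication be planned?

Model answer. The calculation rests on specimens that all share one disturbance, rapid transport through a fluid that could mix with the sample. Replication reduces random scatter, but an error common to all specimens survives averaging. It may not even enlarge the variance, so a pilot can promise excellent precision around the wrong mean.

In this case the surrounding seawater contains more NaCl and less Mg²⁺ than the fluid to be copied. A saline based on freshly landed fish is likely to be too high in Na⁺, Cl⁻ and osmolality and too low in Mg²⁺. Every gut sac would then be tested under conditions unlike rest.

Even eight minutes on the line apparently forces seawater into the anterior intestine, with or without a swim bladder, and the resulting gradient passes for normal absorption. The replicates that count must therefore be recovered fish. Keep the six deck fish as a capture-affected comparison, and place the rest directly in aerated seawater at 5 °C. Allow enough for several sampling dates between about nine days and seven weeks, with no feeding or handling for at least four days before each. Once the means stop drifting and gut osmolality nearly equals that of plasma, use those fish for both the variance estimate and the recipe.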